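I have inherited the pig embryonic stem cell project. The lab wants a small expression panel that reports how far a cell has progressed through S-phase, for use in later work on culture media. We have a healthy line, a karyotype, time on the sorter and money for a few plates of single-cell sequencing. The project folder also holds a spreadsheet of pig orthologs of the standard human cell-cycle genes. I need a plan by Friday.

The spreadsheet is tempting, but translating gene names does not show that those genes keep time in our cells. Seurat's lists came from human tumors, and its G1 label only means that neither score was positive. In mouse embryonic stem cells, that rule can put most true S-phase cells in G1, with the scarce S and G2/M calls sitting early and late in S. I cannot assume the same proportions in pig, because the evidence is narrow and does not separate species from cell type. Nor should I borrow a mouse panel, since progression markers transfer poorly.

What I need most is an independent measure of progress in each cell whose RNA I read.

1. I will sort cells across S-phase and add G1 controls.
2. I will lyse each with carboxylic acid magnetic beads. Chromatin stays on the beads, and the supernatant goes to full-length RNA-seq.
3. I will amplify the DNA, sequence about four million reads per cell and count them in 40–80 kb bins, going wider if coverage is sparse.
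4. After correcting against the controls, I will call replicated bins with a two-state hidden Markov model.
5. Leaving out X, abnormal chromosomes and blacklisted regions, I will score each cell as 100 × replicated bins / analyzed bins. I will keep 10–90%, because the extremes are hard to tell apart.
6. I will fit a generalized additive model of log expression against score for every gene. Markers must pass a false discovery rate of 0.05 and reach 1 TPM in at least 20% of cells.
7. I will check that a diffusion map of those markers follows the score, then look for rising Plk1 along the trajectory in independent pig stem cell data.

Running the default scoring alongside will show how it behaves here. I will describe the finished panel as ordering cells within S-phase only.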